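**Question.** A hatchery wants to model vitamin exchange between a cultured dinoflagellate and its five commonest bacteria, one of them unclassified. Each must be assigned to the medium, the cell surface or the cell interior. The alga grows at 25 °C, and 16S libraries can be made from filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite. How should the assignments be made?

**Model answer.** These libraries offer a way to locate something by subtraction: attack the outside and see what goes missing. Any such inference is vulnerable if the attack reaches further than intended, or if the same population occupies both sides of the boundary.

Here the boundary is the algal wall and the attack is hypochlorite. A true resident could therefore be assigned to the surface, and the model would omit its exchanges within the host. Although the evidence is narrow, an intracellular bacterium can supply around a third of reads in rinsed cells and less than 5% in bleached ones. Injury to internal DNA and a numerous extracellular stage are both possible explanations.

Use rinsed cells against filtrate to decide which bacteria are closely associated, and leave their location unresolved for now. Place the unclassified sequence in a phylogeny, since membership of an obligately intracellular group would favour internal replication. Then perform fluorescence in situ hybridization for each associated taxon, including an antisense control. Inspect orthogonal views of confocal stacks across many cells, and assign surface, interior or both from those images.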